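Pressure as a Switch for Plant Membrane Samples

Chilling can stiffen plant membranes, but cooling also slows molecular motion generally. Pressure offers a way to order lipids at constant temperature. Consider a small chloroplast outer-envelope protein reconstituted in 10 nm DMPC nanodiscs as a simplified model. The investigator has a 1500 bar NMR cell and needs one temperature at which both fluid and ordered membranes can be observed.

The choice must allow for the protein's effect on its surroundings. A disc this size holds only about four lipid shells around a small protein. In simulations, the inner two remain largely disordered while the others gel late. A pure-lipid diagram can consequently place gelation 600–650 bar too low, an error worth about 10 °C.

The working estimate is P ≈ s(T − Tm) + ΔP, with slope s ≈ 60 bar/°C, protein-free melting point Tm ≈ 25 °C and offset ΔP ≈ 625 bar. A target midpoint of 750 bar calls for about 27 °C. Omitting the offset would suggest nearly 38 °C, outside the 25–35 °C range where the estimate is usable.

These constants describe one small β-barrel, and a plant protein may shift the transition by another amount or in the opposite direction. The investigator therefore measures acyl-chain proton intensity in loaded and empty discs, allowing 15 minutes at each 100 bar step. True gelation gives an inflection that rises in pressure with warming and is absent in a low-melting unsaturated analog. Phases are assigned from the loaded curve.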